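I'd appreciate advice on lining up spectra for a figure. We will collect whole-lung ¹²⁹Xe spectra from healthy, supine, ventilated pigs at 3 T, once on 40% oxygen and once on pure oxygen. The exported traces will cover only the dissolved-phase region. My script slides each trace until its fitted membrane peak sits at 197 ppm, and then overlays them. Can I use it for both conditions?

Anchor every trace on the membrane peak, just as your script does. In healthy pigs, its whole-lung position barely moves between these oxygen settings.

Alignment would go wrong if you anchored on the red cell peak, which drops about 2 ppm on pure oxygen even though arterial blood is already saturated. Whatever causes that drop, your anchor stays put, and sliding a whole trace preserves the spacing between its peaks.

Add 197 minus the fitted membrane position to each ppm axis, name the reference in the caption, and make the overlay.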